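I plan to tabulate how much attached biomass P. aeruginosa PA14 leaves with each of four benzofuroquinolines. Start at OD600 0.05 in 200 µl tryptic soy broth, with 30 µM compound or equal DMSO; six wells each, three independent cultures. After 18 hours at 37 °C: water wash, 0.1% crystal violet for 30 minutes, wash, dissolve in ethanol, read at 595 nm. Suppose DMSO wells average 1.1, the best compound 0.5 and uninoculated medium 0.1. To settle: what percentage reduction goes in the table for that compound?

Crystal violet stains whatever remains attached, so slower growth could lower the reading just as impaired attachment would. That would matter for a claim of specific antibiofilm activity, but the table reports attached biomass, and a reduction by either route counts.

Subtracting the 0.1 blank gives 1.0 for DMSO and 0.4 for the compound, so the reduction is 100 × (1 − 0.4/1.0) = 60%. For the spread, average the six wells and calculate the percentage against each culture's own DMSO control, then take the standard deviation across the three cultures. The entry is **a 60% reduction in attached biomass** at 30 µM after 18 hours.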